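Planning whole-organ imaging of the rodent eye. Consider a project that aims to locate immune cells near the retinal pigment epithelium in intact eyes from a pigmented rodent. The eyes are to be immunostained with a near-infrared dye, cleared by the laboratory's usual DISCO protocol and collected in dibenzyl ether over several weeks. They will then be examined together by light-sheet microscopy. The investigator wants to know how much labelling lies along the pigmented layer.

Time in the final solvent should be treated as part of the protocol. The warning comes from the immunostained cochleae of pigmented mice. After DISCO and more than one to two weeks in dibenzyl ether, almost all show nonspecific fluorescence in the pigmented stria vascularis. The signal is mostly far-red and near-infrared, can exceed the genuine staining, and is best explained, provisionally, by the prolonged solvent exposure. Whether the eye behaves similarly has to be checked, since such a signal could pass for labelled cells along the pigmented layer.

To check, process some eyes without primary antibody on the same schedule. Record them on the first day and again with the experimental samples, leaving the acquisition settings unchanged. Fluorescence that grows in these eyes is nonspecific.

Ethyl cinnamate clearing can hold signal and background steady for several weeks in mouse cochleae, with somewhat lower transparency, but the same controls should precede its adoption for eyes. For this project, retain the established protocol, book several sessions, and image every eye within a week of clearing as an inexpensive precaution.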